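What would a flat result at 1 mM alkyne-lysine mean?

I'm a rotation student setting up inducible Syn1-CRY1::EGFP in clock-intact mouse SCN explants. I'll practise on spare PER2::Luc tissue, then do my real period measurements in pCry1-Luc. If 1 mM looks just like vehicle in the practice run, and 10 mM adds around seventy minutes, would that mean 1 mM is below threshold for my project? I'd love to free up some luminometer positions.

Best answer: No, keep those positions. That is the expected pattern for PER2::Luc, yet pCry1-Luc explants slow by about an hour at 1 mM, and by around one and a half to two hours at 10 mM. You would be cutting a condition that works.

It's possible that fusing luciferase to PER2 alters its interaction with CRY1, but different CRY1 levels or genetic backgrounds could also explain this.

Turn your practice run into a pilot of both lines at once. Give them the same virus prep and vehicle, 1 mM or 10 mM, with extra explants at the top dose, where pCry1-Luc can become too damped to score. Get a period change and an EGFP reading from each explant. Always take that reading equally long after induction, because fluorescence builds over days.

Now plot period change against fluorescence. Two separate curves call for separate calibrations. One shared curve, with the lines reaching different points at the same dose, calls for dosing by expression. Convincingly equal responses at equal doses need no adjustment.

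For your project, budget enough 1 mM explants to detect somewhat less than an hour.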